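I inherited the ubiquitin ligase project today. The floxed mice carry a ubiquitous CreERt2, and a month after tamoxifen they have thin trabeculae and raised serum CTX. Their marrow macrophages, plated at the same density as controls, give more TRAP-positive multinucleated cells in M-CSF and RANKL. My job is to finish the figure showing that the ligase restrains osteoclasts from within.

I cannot claim that yet. These cells spent a month in mutant surroundings, and priming or precursor enrichment there could produce the whole increase, however evenly they were plated. How often that happens is unknown, so I must check.

I will split macrophages from uninjected mice between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, confirm ligase loss, then add RANKL. From the treated-minus-vehicle difference I will subtract the same difference in Cre-negative littermates. If the increase reappears, I have support. If efficient deletion changes nothing, I should investigate other cells.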